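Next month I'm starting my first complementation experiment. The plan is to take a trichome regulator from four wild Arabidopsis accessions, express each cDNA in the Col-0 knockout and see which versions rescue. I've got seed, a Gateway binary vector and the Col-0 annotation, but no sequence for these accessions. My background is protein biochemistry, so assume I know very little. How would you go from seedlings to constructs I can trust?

I'd amplify each coding sequence from cDNA and check the clones against that accession's genomic sequence, which lets you distinguish natural variants from PCR errors.

1. Look up your accessions in the 1001 Genomes data, and check Col-0 for extra exon copies, even many kilobases upstream. Amplify and directly sequence each locus with flanking Col-0 primers, since public data can miss indels.
2. Grow the accessions alongside Col-0, noting their trichomes and saving seed. Freeze 50 to 100 mg of shoot tips with emerging leaves, where trichome regulators are expressed.
3. Extract RNA with a plant kit, treat with DNase and reverse transcribe 1 µg with oligo(dT). Include a control without reverse transcriptase.
4. Amplify every accession with two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream, each separately with a common 3′ UTR primer. Even inbred plants can express duplicated first exons, and one primer may favour one version. Use a proofreading polymerase for about 30 cycles, including a water control. If nothing appears, try nested PCR.
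5. Clone all product sizes into a blunt cloning vector and sequence about twelve clones per primer. A change in one clone that is absent from the other primer's clones and the genomic read is probably an error. Recurring splice differences or a genomically confirmed stop may be real biology. If the primers disagree or another variant recurs, sequence farther upstream to trace each form to its copy, and test each confirmed form.
6. Reamplify verified clones with attB primers, keeping the stop codon unless you want a C-terminal tag. Gel purify, recombine into a donor vector with BP Clonase and transform DH5α. Empty Gateway vectors need a ccdB-resistant strain, and donor and destination should have different antibiotic markers.
7. Transfer a sequence-verified insert with LR Clonase, confirm by whole-plasmid sequencing and transform Agrobacterium GV3101.

Make a Col-0 cDNA construct as your positive control, and include a vector control carrying a neutral insert such as GUS. Check that your plant selection marker isn't already in the knockout, as T-DNA lines often carry kanamycin resistance.

The native Col-0 promoter is best for comparing alleles. The 35S promoter is simpler, but can mask weak alleles or even suppress trichomes, as with GL1. If cloning stalls, have the coding sequences synthesised.

Sow the knockout five weeks before floral dipping, and plan to score about 20 independent T1 plants per construct, checking expression in any that fail to rescue.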